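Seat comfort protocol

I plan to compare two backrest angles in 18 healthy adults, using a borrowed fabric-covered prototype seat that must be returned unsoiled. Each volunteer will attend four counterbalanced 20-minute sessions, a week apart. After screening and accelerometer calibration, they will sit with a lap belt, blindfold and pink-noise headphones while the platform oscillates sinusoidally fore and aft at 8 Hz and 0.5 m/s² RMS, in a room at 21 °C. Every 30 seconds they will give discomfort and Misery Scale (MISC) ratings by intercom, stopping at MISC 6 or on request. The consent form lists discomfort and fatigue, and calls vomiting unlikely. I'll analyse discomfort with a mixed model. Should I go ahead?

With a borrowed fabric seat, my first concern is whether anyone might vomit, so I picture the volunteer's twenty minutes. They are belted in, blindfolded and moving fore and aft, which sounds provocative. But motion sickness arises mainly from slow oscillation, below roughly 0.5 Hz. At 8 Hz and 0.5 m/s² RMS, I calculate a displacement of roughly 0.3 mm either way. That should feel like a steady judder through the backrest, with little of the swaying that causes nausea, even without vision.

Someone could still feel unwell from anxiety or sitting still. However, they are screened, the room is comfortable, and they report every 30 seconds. Does the seat's safety depend on that stopping rule? MISC 6 means mild nausea, but the scale only orders symptoms and says nothing about how much time remains before vomiting. Under sustained slow oscillation, I would not count on stopping in time. Here the protection comes from the stimulus: 8 Hz is far above the provocative range, so volunteers are unlikely to become nauseated at all.

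Next I consider their back and neck. Even before frequency weighting, twenty minutes amounts to roughly 0.1 m/s² over an eight-hour day, well below occupational action levels. A week should clear any fatigue, and counterbalancing spreads order effects across both angles.

I would go ahead as planned. The risk of soiling the seat is low, and the consent form fairly describes what volunteers are likely to feel.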